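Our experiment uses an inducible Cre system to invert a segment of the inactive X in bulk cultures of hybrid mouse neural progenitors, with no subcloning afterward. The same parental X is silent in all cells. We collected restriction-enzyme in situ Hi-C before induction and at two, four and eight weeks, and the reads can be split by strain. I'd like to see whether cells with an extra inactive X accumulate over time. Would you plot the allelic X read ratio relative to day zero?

Plot it from interchromosomal pairs only. Intrachromosomal pairs can overstate the inactive X, and the inversion may increase that excess, so scaling to day zero could make refolding resemble chromosome gain.

At each time point, take deduplicated pairs joining different chromosomes (both ends MAPQ ≥30, no X–X pairs) and genotype each end independently. Divide the inactive/active X count ratio by the matching strain ratio pooled over balanced autosomes. Look for departures from 1 beyond the autosomal scatter.

The bias is poorly characterized for your protocol, so check the first and last samples against genomic DNA.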